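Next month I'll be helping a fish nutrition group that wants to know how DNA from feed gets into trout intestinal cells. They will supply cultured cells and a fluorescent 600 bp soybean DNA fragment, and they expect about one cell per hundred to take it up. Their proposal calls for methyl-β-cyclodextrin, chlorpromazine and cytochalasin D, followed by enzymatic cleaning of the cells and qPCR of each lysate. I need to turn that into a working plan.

The proposal assumes that a drug can only subtract from the signal. Yet nearly all of each lysate will come from cells that ordinarily take up nothing. Were a treatment to load even three or four percent of them to the usual level, it would more than replace everything lost by blocking the real route.

I can't count on the enzymes to prevent a misleading result. Tumor cells with equally sparse uptake can read some 5 to 30 times higher after certain inhibitors, even when stripped, possibly through membrane injury. Different drugs are responsible in different cell types, so I'll examine every one in the trout cells.

First, I'll widen the panel to several drugs per pathway and titrate each beside its vehicle. The mammalian treatment is 30 minutes at 37°C, but trout cells need cool conditions, so I'll treat at their culture temperature and then wash.

Next, each 500,000 cells will receive 0.1 μg of soybean fragment in 500 μl of additive-free medium for 30 minutes at room temperature, shielded from light. I'll wash them and score labeled cells in a duplicate sample.

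Stripping calls for 10 minutes in 10 μg/ml DNase plus 10 mM MgCl2, then 30 minutes in 20 μg/ml proteinase K, with two washes after each. Both run at 37°C, so I'll confirm that the cells stay intact through them. I'll then extract DNA and measure the soybean target against a trout gene, keeping the scores beside the results in case they diverge.

The deciding control will be an impermeant dye added with the fragment, read by flow cytometry in drug and vehicle samples. If the stained cells hold a sizable amount of fragment compared with normal uptake, my first attempts will be less drug, another compound or collecting only intact cells. If they hold hardly any, I'll go ahead, unless labeling or stripped signal exceeds vehicle. Then I'll strip and image the dye-excluding cells to learn whether the fragment has entered or merely stuck.

Should no cytometer be available, I'll tell the group that any large increase leaves its pathway untested, and I'll report a route only where independent drugs repeatedly bring the stripped signal down.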